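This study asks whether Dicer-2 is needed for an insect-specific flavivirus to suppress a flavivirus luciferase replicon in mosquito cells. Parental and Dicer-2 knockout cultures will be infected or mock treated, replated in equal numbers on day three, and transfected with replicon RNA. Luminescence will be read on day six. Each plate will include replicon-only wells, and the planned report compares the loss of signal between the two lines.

The comparison will be interpreted only if both lines remain comparably healthy through day six. Without RNA interference (RNAi), a normally benign virus can injure cells enough to dim the reporter. Equal plating cannot prevent later injury, and replicon-only wells cannot reveal it.

1. The RNAi-competent parent will provide the primary estimate.
2. Parallel wells of each line will receive the first virus alone and undergo daily microscopy and MTT assays through day six. Relative viability will be 100 × infected signal / mock signal within each line, reflecting both cell number and metabolism.
3. We will add persistently infected cultures, passaged until growth and appearance are normal and titres stable. This may take 10–30 passages, and deficient cells may not survive. Such cultures also make less virus, so they cannot isolate the effect of damage.
4. Densities will be matched at transfection. Suppression will be log10(replicon-only signal / pre-infected signal), tabulated beside viability. Readings near background will be flagged because they can conceal differences.
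5. An unrelated alphavirus replicon will test specificity. Suppression confined to damaged cultures will suggest a nonspecific effect, although healthy cells can also exclude unrelated viruses.
6. In parental cells, we will compare first viruses with and without sequence shared with the replicon. Any advantage due to RNAi should vanish with an unmatched replicon, and 21-nucleotide RNAs should map to both strands of the shared region.

If the knockout shows stronger suppression and poorer viability, we will report probable cytopathic effects and leave Dicer-2's role unresolved. We will not call the gene dispensable or antagonistic, since damage could mask loss of the normal mechanism. If viability readings are missing, damage will be named as the leading untested explanation. The evidence for this concern is narrow and correlational, so step 2 will establish its size here.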